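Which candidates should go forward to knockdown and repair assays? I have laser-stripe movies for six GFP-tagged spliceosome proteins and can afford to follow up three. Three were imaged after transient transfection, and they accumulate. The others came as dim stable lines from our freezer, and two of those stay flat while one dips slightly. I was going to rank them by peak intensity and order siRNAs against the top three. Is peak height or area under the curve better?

Hold the order, because either ranking may simply select the transfected proteins. A factor mostly occupied with splicing has few molecules available for a stripe, whereas transfection can create an idle surplus. You could discard a good candidate because of how it was expressed.

Reimage all six at matched low brightness and at roughly two to four times that level. At low expression, also compare an hour of vehicle, 50 μM DRB or 100 nM spliceostatin A. From background-corrected images taken immediately after damage, calculate the stripe's fold change divided by the nucleus's fold change.

Keep a flat candidate in contention if extra expression and both drugs lift that ratio clearly above one. This suggests restricted availability, although the evidence behind that idea is thin, so check for faster bleach recovery after treatment. Score the dipping protein separately, since inhibition can also intensify exclusion, as it does for SF3A3.

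Then choose using matched conditions. An induced stripe proves neither normal endogenous recruitment nor a role in repair.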